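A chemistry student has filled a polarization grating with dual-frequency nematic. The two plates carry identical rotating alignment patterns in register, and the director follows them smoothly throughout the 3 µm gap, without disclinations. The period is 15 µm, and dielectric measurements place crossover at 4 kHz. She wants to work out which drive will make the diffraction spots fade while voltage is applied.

Sweeping through crossover is useful when metastable defect lines must be broken up to prevent their return. This director field is already continuous, so ordinary dielectric reorientation suffices.

The orientation-dependent electric energy density is −½ε₀ΔεE²cos²θ, where E is the rms field and θ is the director's angle from the cell normal. Below crossover, the anisotropy Δε is positive, so θ = 0 minimizes this energy. Diffraction arises from patterned retardation, which vanishes as θ approaches zero. She should therefore apply about 400 Hz directly and increase the voltage until the spots fade.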